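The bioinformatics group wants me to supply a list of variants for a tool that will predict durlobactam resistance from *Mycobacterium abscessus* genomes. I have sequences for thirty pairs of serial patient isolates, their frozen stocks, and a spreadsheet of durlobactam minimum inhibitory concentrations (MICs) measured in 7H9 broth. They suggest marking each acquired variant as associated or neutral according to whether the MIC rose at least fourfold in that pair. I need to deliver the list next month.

The list can only be as good as its susceptibility labels, and I cannot take those from this spreadsheet. Losing PonA1 can raise the durlobactam MIC over sixteenfold on agar with no more than a doubling in broth. The proposed rule could therefore teach the tool that a major resistance variant is neutral.

I will first remeasure all pairs by agar dilution, including those with intact *ponA1*, because broth can miss other mechanisms too. That means 7H10 with a twofold series from 1 to at least 128 mg/L, drug-free wells and a susceptible reference. I will spot 15 µL at an OD600 of 0.05 and read after five days at 37 °C, once those conditions are validated here.

A related pair earns the label "reduced susceptibility" when its later agar MIC is at least four times baseline in independent runs. Only then will I assign variants. Pairs with only broth data stay unresolved. The supporting evidence covers one strain background, so I will check agreement across our lineages and make no claims about treatment outcome.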